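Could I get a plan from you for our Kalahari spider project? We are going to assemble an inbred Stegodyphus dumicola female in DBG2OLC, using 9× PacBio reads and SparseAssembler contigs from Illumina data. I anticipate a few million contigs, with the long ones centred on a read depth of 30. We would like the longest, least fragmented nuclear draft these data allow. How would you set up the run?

The natural first move is to load every contig, but in this spider at your coverage that gives a shorter, more fragmented assembly. Filter the contigs, which DBG2OLC uses to anchor long-read overlaps, by both length and depth.

Confirm the cluster on a depth-against-length plot. Keep contigs over 300 bp, starting with depths of 0.5 to 1.5 times its centre, or 15 to 45 for you. Losing most contigs is normal. The demonstrated benefit is length and contiguity, with accuracy still an open question. Assemble the filtered set, then polish with all quality-passed Illumina reads.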